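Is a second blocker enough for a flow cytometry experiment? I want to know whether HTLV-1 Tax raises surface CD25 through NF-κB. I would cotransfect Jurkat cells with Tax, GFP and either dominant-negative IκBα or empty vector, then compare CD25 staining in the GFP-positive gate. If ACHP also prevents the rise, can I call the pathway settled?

Not yet, because your blockers share a side effect. In transfected Jurkat cells, both reduce Tax protein, even when its promoter is independent of NF-κB and its transcript hardly moves. CD25 might fall for lack of its inducer, and GFP won't tell you how much Tax remains.

Not every lab gets the same result, so test your cells. Split each harvest between the cytometer and a Tax blot, using a loading control and staying in the linear range. Do three independent runs, verifying blockade and viability. A clear, unchanged band means you can read CD25 normally.

For a consistently weaker band, the thing to try is a comparison at equal Tax. Give unblocked cells decreasing amounts of Tax plasmid, topped up with empty vector, and graph CD25 induction against measured Tax. Stain for intracellular Tax to confirm similar positive fractions, and make sure the matching dose still induces CD25 well.

Blocked samples far beneath the curve support a further NF-κB contribution, without excluding stress or off-target effects. If they sit on it, report that Tax depletion could account for your result.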